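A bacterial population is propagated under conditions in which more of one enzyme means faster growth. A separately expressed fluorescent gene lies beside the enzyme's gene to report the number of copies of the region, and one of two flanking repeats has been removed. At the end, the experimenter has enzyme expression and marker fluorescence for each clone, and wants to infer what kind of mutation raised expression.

Most people would divide expression by marker fluorescence and credit any excess to the promoter. But expression is roughly gene copies times output per copy, so this assumes that gene and marker multiply together. Duplications still form without repeats, often more readily than useful substitutions, and selection rewards only the enzyme. One ending between the two genes can therefore spread with the marker unchanged.

The denominator must instead be the gene's own copy number, measured by qPCR against a distant single-copy locus and normalized to the ancestor. With extra copies, fold expression divided by copies near one indicates amplification alone.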